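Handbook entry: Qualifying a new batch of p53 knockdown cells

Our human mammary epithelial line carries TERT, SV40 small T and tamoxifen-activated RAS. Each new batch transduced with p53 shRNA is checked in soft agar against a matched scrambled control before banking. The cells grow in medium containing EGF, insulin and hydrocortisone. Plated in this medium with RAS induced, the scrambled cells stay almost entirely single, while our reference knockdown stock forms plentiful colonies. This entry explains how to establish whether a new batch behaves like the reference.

Use complete medium throughout. In some cultures of this kind, a continuous supply of the three supplements lets p53-intact cells form so many colonies that knockdown appears to do nothing. Those cultures call for leaving the supplements out for the first three days in agar. Our scrambled cells barely grow in complete medium and the reference grows well, so there is no background to remove.

1. Expand the new batch, its scrambled control and the reference without inducer. This keeps RAS from selecting among the cells before the assay begins.
2. Pour a 0.6% agar base in complete medium and let it set. The base stops cells from attaching to the plastic.
3. Plate equal numbers of viable single cells in 0.35% agar in complete medium, then add a liquid overlay. Disperse the cells carefully, because clumps can later pass for colonies.
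4. Include inducer in both layers and the overlay so that RAS is active from day 0. Prepare uninduced wells of each line as well, to show whether growth requires RAS.
5. Feed every two to three days with complete medium, adding fresh inducer to the induced wells. Keep volumes identical, because the agar dilutes each feed.
6. Count at about three weeks with one size threshold, and repeat with independent cultures. Replicate wells alone mostly measure plating variation.
7. Confirm knockdown by immunoblot. Bank the batch if it clearly exceeds its control and resembles the reference.

The scrambled wells also check the conditions on every run. As long as they stay sparse and the reference grows, read the difference directly as an effect of the knockdown. Withdrawing supplements here would only add a stress and complicate the interpretation.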